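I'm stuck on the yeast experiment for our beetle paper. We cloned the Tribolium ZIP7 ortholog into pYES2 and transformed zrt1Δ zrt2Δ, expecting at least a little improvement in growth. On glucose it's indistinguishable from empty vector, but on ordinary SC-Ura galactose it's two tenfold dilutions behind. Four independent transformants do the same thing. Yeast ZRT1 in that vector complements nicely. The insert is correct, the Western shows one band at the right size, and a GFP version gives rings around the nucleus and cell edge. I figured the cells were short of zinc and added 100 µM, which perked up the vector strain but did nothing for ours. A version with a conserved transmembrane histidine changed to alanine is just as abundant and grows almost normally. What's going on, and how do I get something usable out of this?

Your protein is most likely an active ER zinc transporter. Rings around the nucleus and cell edge are the classic yeast ER pattern, and ZIP7 normally releases zinc from the ER into the cytosol, so you wouldn't expect it to replace Zrt1 at the surface. That release may leave too much zinc in the cytosol, even in an uptake mutant. This is my first suspect, but it needs testing for your protein. ER zinc depletion and disturbance of another metal, such as manganese, are the alternatives. Simple expression burden is unlikely because the equally abundant histidine mutant is nearly harmless.

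I'd make the growth inhibition your assay, comparing wild type, mutant and vector throughout.

1. Spot on galactose with and without 20 µM TPEN, lowering the dose if the vector strain struggles. Unlike EDTA, this chelator enters cells, so it should relieve zinc excess but not depletion. Your strain must itself grow better, since inhibiting the control also narrows the gap. TPEN binds other metals too, so check that adding zinc back reverses any rescue.
2. Try 0.25, 0.5, 1 and 3 mM zinc, since 100 µM may be too little, with a separate manganese series. Rescue by zinc would suggest ER depletion. Worsening fits excess, but alone could reflect two unrelated stresses.
3. Measure a ZRE-lacZ reporter in modestly zinc-limited cells. Lower activity with wild type would support zinc release into the cytosol. Sample early and include an unrelated reporter to control for sickness. Alkaline phosphatase activity, an indirect readout of secretory zinc, should also fall.
4. Confirm that the GFP-tagged mutant also sits in the ER, ideally alongside a marker such as Sec63, so that location can't explain the difference.
5. Quantify growth in three or four transformants. Pregrow in 2% raffinose, then add 0, 0.02, 0.2 or 2% galactose. Include the parental strain, which avoids the double mutant's poor baseline growth.
6. If TPEN doesn't rescue, look for stronger toxicity in msc2Δ or zrg17Δ, which load ER zinc poorly. Check HAC1 splicing by RT-PCR after four to six hours of induction, using 2 mM DTT for an hour as a positive control. ER stress or depletion can be present without limiting growth.

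Your current data support an ER-pattern protein whose growth inhibition depends on a conserved histidine. TPEN rescue would let you add "consistent with zinc transport into the cytosol," and steps 2 and 3 could strengthen that. If yeast won't provide a zinc-specific result, try rescuing ZIP7-depleted mammalian cells or Drosophila Catsup mutants.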